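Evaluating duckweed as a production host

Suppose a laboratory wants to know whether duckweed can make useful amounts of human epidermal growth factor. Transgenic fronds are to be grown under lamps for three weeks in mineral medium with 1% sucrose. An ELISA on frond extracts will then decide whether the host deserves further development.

Test the medium before judging the host. In one Physcomitrella moss line using the actin5 promoter, 1% sucrose or glucose leaves far less measurable product in tissue after two to three weeks in the light. Duckweed may respond differently, but a poor yield on sucrose alone cannot settle its worth.

Divide one inoculum among three flasks with sucrose and three without, equally lit. Compare total product on the planned harvest day, since early samples can miss a late loss. Evaluate the duckweed without sugar unless sucrose gives more and does so again after another passage.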